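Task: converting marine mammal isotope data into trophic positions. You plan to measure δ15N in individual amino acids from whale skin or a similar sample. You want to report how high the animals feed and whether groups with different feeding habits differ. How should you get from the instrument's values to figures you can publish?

An unchecked result may put the animals far too low. The routine glutamic acid–phenylalanine equation loses about two levels in Norwegian killer whale skin, where a proline equation gives plausible values. Treat this as a risk in other material.

**Set a benchmark first.** Success with proline differs between labs, and it can misrank species and, in killer whale teeth, feeding groups. Select two contrasting groups of known diet from your own species, population and tissue. Their expected trophic position (TP) is the diet-weighted prey mean plus one.

**Run both equations.** Compare 1 + (Pro − Phe − 3.1)/4.5 and 1 + (Glu − Phe − 3.4)/7.6 with the benchmark before trying other constants.

**If errors look large,** that is normal. Propagating 3.1 ± 1.7‰ and 4.5 ± 2.2‰ gives a standard deviation of roughly 1.5 levels near TP 4.

**If similar diets look identical,** try clustering multi-amino-acid profiles and confirm the clusters against known diets. Do not depend on threonine.

**Then choose.** Reject the proline equation if it misorders the groups. Keep it as a relative index if only their order is right. If their levels match too, use it within that population and tissue.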